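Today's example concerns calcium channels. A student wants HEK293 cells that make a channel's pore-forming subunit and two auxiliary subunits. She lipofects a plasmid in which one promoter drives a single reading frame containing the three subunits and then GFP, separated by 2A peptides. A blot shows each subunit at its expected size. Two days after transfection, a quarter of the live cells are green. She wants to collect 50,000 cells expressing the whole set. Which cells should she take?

She should take the green ones. Let us see why that simple answer holds.

A single color becomes unreliable when the genes arrive on separate plasmids. Even from a premix, a cell can take up thousands of copies and express only some of the constructs. With three lipofected plasmids, perhaps only half of the expressing cells show all three, although that figure has a narrow basis and needs measuring in each system. In that situation, you give every plasmid its own reporter and require all the colors.

Now look at her construct. It has one promoter and one reading frame, with GFP at the end. A ribosome reaches GFP by translating the three subunits first, and her blot shows that the proteins separate. There is no second plasmid whose expression could be missing.

So she runs an ordinary sort. First, she prepares mock-transfected cells to establish background fluorescence. Second, she excludes debris by scatter, doublets by pulse shape and dead cells with a viability dye, compensating if that dye spills into the green channel. Third, she sets the GFP threshold above the mock background and collects the cells that exceed it. Fourth, she reruns a small portion to check purity.

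How many cells does she need? She divides the target by the positive fraction: 50,000 divided by 0.25 is 200,000 live single cells. She then adds a margin for handling and sorting. If her sorter usually returns half of the eligible cells, she starts with 400,000.

She reports 25% as the fraction expressing the construct, with no correction for incomplete sets. Whether the subunits form working channels is a question for her recordings, but three more colors would add nothing useful to this sort.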